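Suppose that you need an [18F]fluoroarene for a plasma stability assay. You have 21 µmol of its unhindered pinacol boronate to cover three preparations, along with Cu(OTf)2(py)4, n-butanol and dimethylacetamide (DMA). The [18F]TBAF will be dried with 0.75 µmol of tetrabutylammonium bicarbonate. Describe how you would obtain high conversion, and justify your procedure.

Model answer: Excess base is the familiar threat to copper-mediated labeling, but this small amount is known to be workable.

What remains open is the order in which three reacting components meet. When two must associate before acting efficiently on the third, the same ingredients can give different yields depending on which are mixed first.

Here copper and fluoride probably form a complex that more readily accepts the aryl group from boron. That explanation is unproven, but at 7 µmol per preparation, combining everything can halve conversion. Compensating with more boronate would exhaust the stock before the third run.

I would therefore stir copper with fluoride first and add the boronate last. Dissolve the dried fluoride in 200 µL of n-butanol, add 7 µmol of copper complex (about 4.9 mg) in 100 µL of DMA, and stir for 5 minutes at room temperature. Only then add 7 µmol of boronate in 300 µL of DMA. Stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL of water.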